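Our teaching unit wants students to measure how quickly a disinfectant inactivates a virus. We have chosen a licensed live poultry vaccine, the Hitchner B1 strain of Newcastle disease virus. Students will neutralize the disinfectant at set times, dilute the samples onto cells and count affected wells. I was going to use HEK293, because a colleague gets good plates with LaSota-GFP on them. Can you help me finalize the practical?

First make sure that students can see surviving virus, or they will mistake unreadable wells for successful disinfection. Your colleague's reporter does not settle this. With LaSota vectors, HEK293 can display one construct clearly and another as mere scattered rounding, while DF-1 may reveal nothing. Adherent Vero in serum-free VP-SFM is the best first candidate.

That guidance is limited and may not transfer to B1. Before class, titrate untreated vaccine on three plates per candidate cell and medium combination, and select for obvious early damage, high titer and intact mocks.

For Vero, set up 15,000 cells per well in 100 µL with glutamine. Next day, change to 100 µL of sample dilutions containing 1 µg/mL TPCK-trypsin. Mocks need matching trypsin, and a second set needs neutralized disinfectant to reveal toxicity. Incubate at 37°C, then have students identify aggregates or disrupted monolayers on days 4 and 7.

For tenfold dilutions, take the log10 reciprocal of the last all-positive dilution, add the positive fractions from that dilution onward, inclusive, and add 0.5. This gives log10(TCID50/mL). Subtract treated from untreated values to get the log reduction.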